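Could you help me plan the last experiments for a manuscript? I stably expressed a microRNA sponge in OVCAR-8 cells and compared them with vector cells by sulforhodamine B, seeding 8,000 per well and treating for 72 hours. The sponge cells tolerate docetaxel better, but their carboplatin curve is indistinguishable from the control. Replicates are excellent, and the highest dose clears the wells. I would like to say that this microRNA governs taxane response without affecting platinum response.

Your platinum claim depends on a negative result taken just three days into treatment with a slow drug. Carboplatin-damaged cells can arrest well before they die, and a protein stain probably scores them along with real survivors. Resistance as large as an order of magnitude can go unseen. Your replicates establish precision, docetaxel establishes that the timing suits docetaxel, and the cleared wells tell you little about delayed killing at intermediate doses.

The essential experiment is therefore a 120-hour carboplatin exposure alongside a fresh 72-hour one. Include sponge and vector cells in both, and perform at least three independent repeats.

Your present density may overgrow, so try 2,500 to 5,000 cells per well in 96-well plates and verify that untreated cells are still multiplying on day five. Fix one additional plate when you add drug. Continue the dilution series further down, as the IC50 will probably fall.

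For each duration, express each line relative to its own untreated wells and compute IC50(sponge)/IC50(vector). Build confidence intervals from the log ratios of the individual experiments. Then ask whether different growth rates account for any late gap by comparing GR = 2^[log(T/T0)/log(U/T0)] − 1. Here T is the treated signal, U is the untreated signal, and T0 comes from the plate fixed at dosing.

Should the ratio move with time, blot for cleaved PARP and caspase-3 at the later point. Colony growth after drug removal will show whether survival lasts. An arm washed at 72 hours and read at 120 helps separate extra exposure from extra waiting.

You may find no shift. Masking has little evidence behind it so far, its mechanism is untested, and its size and timing may vary. If the late curves also coincide, report no detectable effect at either duration. For now, remove the specificity claim, attach an exposure time to each ratio, and state that you have not tested beyond 72 hours.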